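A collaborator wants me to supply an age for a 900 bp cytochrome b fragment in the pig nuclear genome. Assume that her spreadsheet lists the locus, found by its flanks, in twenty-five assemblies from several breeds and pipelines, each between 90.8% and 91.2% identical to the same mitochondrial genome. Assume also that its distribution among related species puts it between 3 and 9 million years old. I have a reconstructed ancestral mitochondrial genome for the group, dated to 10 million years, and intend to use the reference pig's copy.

Does my choice of copy matter? It does for certain pig insertions, which are around 98% identical to mitochondrial DNA in some assemblies and around 90% in most. Picking the high copy there cuts a divergence-based age to about a fifth.

Her spreadsheet already answers that. The copies come from many assemblies and different pipelines, and they span less than half a percentage point. None stands several points above the rest, so the reference copy is representative and I have no reason to open raw reads.

The fragment is longer than 150 bp, outside the control region, above 80% identity and younger than 10 million years. That suits the ancestral comparison. I'll align it with the ancestral and modern mitochondrial sequences and list the sites where those two differ. The fraction of those sites at which the fragment carries the modern base is f, and its age is (1 − f) × 10 million years.

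I'll calculate that from the reference copy and send it alongside the bracket of 3 to 9 million years.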